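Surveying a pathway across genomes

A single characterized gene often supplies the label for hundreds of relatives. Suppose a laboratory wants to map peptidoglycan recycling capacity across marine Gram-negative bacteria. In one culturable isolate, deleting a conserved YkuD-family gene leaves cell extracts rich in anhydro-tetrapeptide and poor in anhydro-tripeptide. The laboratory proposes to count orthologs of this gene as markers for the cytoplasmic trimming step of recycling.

Every point on that map depends on the first annotation, which these data cannot establish. Anhydromuropeptides are pieces of old wall. Periplasmic L,D-transpeptidases generate tripeptide stems there, so their loss can enrich the fragments in tetrapeptide even when the cytoplasmic L,D-carboxypeptidase works normally. Complementation rescues either defect. The survey could thus chart wall cross-linking under the name of recycling.

Before searching genomes, compare the mutant with its parent in four steps, giving most weight to the first three.

First, measure the nucleotide precursors, which may be recorded in the original runs. Without cytoplasmic trimming, Mpl joins tetrapeptide to UDP-MurNAc. UDP-MurNAc-tetrapeptide becomes abundant and UDP-MurNAc-pentapeptide declines. A transpeptidase mutant should lack this buildup.

Second, isolate sacculi, digest them with muramidase and profile the products. A transpeptidase mutant loses 3-3 cross-links, tripeptide stems and glycine-exchanged stems, and its side walls take up less fluorescent D-amino acid. A carboxypeptidase mutant should retain labeling and 3-3 links, although overall cross-linking may drop. Using molar percentages, total cross-linking equals dimers + 2 × trimers + 3 × tetramers.

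Third, delete the importer gene ampG in both strains and examine cells and supernatant. A cytoplasmic enzyme can no longer reach the fragments, so its loss should stop affecting anhydro-tetrapeptide. The tetrapeptide precursor should also sink below the pentapeptide precursor, without necessarily vanishing. A remaining anhydromuropeptide difference suggests action before import.

Fourth, check location by signal-peptide prediction and a fluorescent fusion shown to be intact and functional. Assay purified protein alongside a known carboxypeptidase, looking for conversion of disaccharide-tetrapeptide to tripeptide with pentapeptide left untouched.

The evidence behind these patterns is narrow. Redundant transpeptidases, periplasmic carboxypeptidases or a more selective Mpl could change them, so look for agreement among the tests. Adopt the marker only if they support cytoplasmic trimming. Otherwise, choose another gene for the survey.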